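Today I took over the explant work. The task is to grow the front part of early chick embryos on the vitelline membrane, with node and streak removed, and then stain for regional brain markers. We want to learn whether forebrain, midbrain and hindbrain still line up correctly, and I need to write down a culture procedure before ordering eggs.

Ordinarily one would leave the wound open and fence the tissue loosely, which invites a false reversal. The halves meet head-on and get forced back through the opening, so OTX2 often finishes posterior to KROX20 through mechanics alone.

My procedure will be to ease the wound edges into contact, then surround the whole explant with close-set membrane burns, right beside its margin, from a soldering iron at around 250°C. That should let the midline knit and preserve orientation. With only example cases to go on, I'll watch pilot cultures by time-lapse.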